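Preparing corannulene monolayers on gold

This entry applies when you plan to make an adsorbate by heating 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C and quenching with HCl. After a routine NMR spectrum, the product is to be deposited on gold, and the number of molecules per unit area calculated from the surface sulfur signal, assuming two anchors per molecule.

1. Measure the product's high-resolution mass before coating anything. This preparation yields mostly the one-sulfur dibenzothiophene, for which assuming two sulfurs would halve the calculated coverage.

2. Compare it with the precursor's mass. Losses of 28.031, 30.047 and 62.019 indicate dithiol, disulfide and dibenzothiophene, respectively. Disappearance of the SMe signal cannot decide this, because all three lack it.

3. Examine the purified solid by NMR too, since fragment ions can mislead.

4. Release a batch for deposition only when both sulfurs are confirmed, because the film design requires two anchors.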